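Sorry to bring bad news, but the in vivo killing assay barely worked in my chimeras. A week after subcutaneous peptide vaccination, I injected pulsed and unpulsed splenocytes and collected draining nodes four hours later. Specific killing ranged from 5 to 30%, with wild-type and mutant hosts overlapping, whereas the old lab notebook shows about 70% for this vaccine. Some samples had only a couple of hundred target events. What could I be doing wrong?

My first suspect is the four-hour node harvest. Few targets have arrived by then, and they have had little time to be killed. I'd work through these in order:

1. Improve timing and recovery. Inject 5 to 10 million cells of each population intravenously, then collect spleen and nodes at 16 to 20 hours. Aim for at least 2,000 unpulsed events. Scarce unpulsed cells in the spleen too suggest a missed injection or unhealthy targets.
2. Check priming. Chimeras can respond weakly, especially before 8 to 12 weeks. Vaccinate unirradiated mice alongside them and count tetramer-positive CD8 cells. If only the chimeras fail, wait longer or boost.
3. Check the targets if unirradiated mice also fail despite good priming. Pulse with fresh peptide at about 1 micromolar for an hour at 37°C, wash three times, and mix just before injection, since carryover makes the unpulsed cells targets too.

Include unvaccinated chimeras. Divide each vaccinated mouse's pulsed to unpulsed ratio by their mean ratio, subtract that from one, and multiply by 100.

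Before chasing 70%, check whether the notebook used intact mice, spleens or an overnight assay. Your current data are too noisy to rule out a genotype effect.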